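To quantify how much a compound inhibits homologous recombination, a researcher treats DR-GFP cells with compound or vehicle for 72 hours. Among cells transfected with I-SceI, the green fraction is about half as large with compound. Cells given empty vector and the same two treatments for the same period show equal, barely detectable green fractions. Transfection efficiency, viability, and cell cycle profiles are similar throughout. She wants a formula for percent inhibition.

The empty-vector cells are the telling detail, because they show what each treatment produces when no nuclease is present.

Green cells arise either from repair of the induced break or from background. Call these contributions R and B, so that the observed fraction is approximately G = R + B. The measured ratio is then:

G(drug)/G(vehicle) ≈ [R(drug) + B(drug)]/[R(vehicle) + B(vehicle)].

This ratio misleads when a drug increases B, since the added fluorescence can offset a fall in R. Such a result would need remeasuring with pre-cut, non-replicating plasmids.

Here, however, B was measured in the same line at the same dose and duration, and the compound left it unchanged. It is also negligible beside the induced signal. Both B terms therefore drop out, leaving G(drug)/G(vehicle) ≈ R(drug)/R(vehicle). The ordinary formula follows:

Percent inhibition = 100 × [1 − G(drug)/G(vehicle)].

With a ratio near one half, she can report roughly 50% inhibition in this reporter, along with the variation between repeats. No plasmid follow-up is needed to address background.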